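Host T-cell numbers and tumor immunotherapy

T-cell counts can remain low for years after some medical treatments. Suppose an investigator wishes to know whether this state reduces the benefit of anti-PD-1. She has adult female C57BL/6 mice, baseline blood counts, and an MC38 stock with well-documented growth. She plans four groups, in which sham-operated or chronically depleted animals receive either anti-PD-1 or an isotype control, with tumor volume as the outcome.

The decisive step is to find a tumor setting in which T-cell supply limits the response. Just-palpable MC38 is a poor choice, because the functional cells left after severe depletion can still control it. A tumor that resists treatment in every host is equally unhelpful. Matching volumes cures neither problem.

Anti-PD-1 alone is therefore piloted in both hosts at several sizes, including 100–200 mm³. Experience with these larger tumors is inconsistent between laboratories, so each must check its own. Where they resist even in shams, prior chemoradiotherapy can allow shams to benefit while severely lymphopenic mice still do not. It probably releases antigen, making expansion in draining nodes the limiting step.

Hosts receive 200 µg anti-Thy1.2 intraperitoneally, undergo thymectomy one week later, and recover for six weeks. Blood T cells should then be below 20% of normal. Thymectomy alone leaves roughly 40%, a deficit better examined with poorly immunogenic B16F10.

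Next, 100,000 MC38 cells are injected subcutaneously into the thigh. At 100–150 mm³, calculated as length × width²/2, each host group is randomized to anti-PD-1 or isotype. That day, day 0, all animals receive 12 Gy with the body shielded and a single intraperitoneal dose of cisplatin at 4 mg/kg. Antibody follows on days 2, 5 and 8 at 10 mg/kg intraperitoneally. Tumors are measured three times weekly until the approved humane endpoint, and a mixed model of log volume tests the host × treatment × time interaction.

This regimen has little replication and needs its own pilot. Shams must show temporary slowing with clear added antibody benefit. If the hosts respond alike, a more demanding setting is tried, and every setting is reported.

Separate animals supply tissue on days 6, 9 and 12. Tumor CD8 cells are divided by PD-1 expression, because negative bystanders can conceal losses. Nodal CD44-positive, PD-1-positive CD8 cells are reported as absolute numbers. The conclusions concern blockade after chemoradiotherapy, and the model represents immune aging only partly.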